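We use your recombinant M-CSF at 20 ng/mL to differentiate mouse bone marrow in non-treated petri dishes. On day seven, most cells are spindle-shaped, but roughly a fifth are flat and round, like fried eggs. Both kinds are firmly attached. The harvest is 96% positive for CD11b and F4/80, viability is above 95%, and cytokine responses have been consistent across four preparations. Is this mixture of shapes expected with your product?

Yes, that mixture is normal for mouse bone marrow macrophages grown in M-CSF. Spindle-shaped cells and flat, round cells commonly coexist, and individual macrophages change shape as they migrate, spread and divide. With 96% CD11b and F4/80 positivity, viability above 95% and consistent cytokine responses across four preparations, your cultures are performing well.

The fried egg appearance is sometimes associated with inflammatory activation or GM-CSF cultures, but shape alone is a poor guide to activation state. Local cell density, the plastic, the serum lot and time since feeding can all shift the proportions. There's no need to remove the round cells or run extra tests.

Carry on with 20 ng/mL and your current feeding schedule. When harvesting, check that the flat cells have lifted too, since well-spread macrophages can hold on more tightly. About ten minutes in cold, calcium- and magnesium-free PBS with 2 to 5 mM EDTA, followed by gentle pipetting, usually works on non-treated dishes. A day seven photograph from these preparations will make a handy reference when you next change serum or M-CSF lots.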